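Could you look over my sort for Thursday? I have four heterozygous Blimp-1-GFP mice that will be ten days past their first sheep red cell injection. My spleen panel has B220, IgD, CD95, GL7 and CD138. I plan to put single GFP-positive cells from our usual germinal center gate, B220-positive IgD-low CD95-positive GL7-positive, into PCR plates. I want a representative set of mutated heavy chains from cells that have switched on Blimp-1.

Your GL7 requirement will exclude some mutated cells, because germinal center cells appear to lose GL7 as Blimp-1 rises. Plot GL7 against GFP for all B220-positive, IgD-low, CD95-positive cells. Set GFP positivity using wild-type germinal center cells, then split dim from bright, roughly where CD138 appears. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. Leave out GL7-negative dim cells, which are mostly germline and would dilute your set if you simply dropped GL7. Evidence for that exclusion is thin, so sequence a few rejected cells as well.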